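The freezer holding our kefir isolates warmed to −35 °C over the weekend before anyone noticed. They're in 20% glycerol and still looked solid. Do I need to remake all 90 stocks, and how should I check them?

No, you shouldn't need to remake them. A weekend at −35 °C in 20% glycerol may cost some viability, but kefir lactic acid bacteria and yeasts generally survive a single excursion like that well. Get them back to −80 °C, in another freezer if this one is suspect, and record the incident.

For reassurance, check about ten, covering your different species and the tubes nearest the door, plus anything irreplaceable. Favour the fussy ones, such as Lactobacillus kefiranofaciens and any acetic acid bacteria. Keep the tubes on dry ice and scrape a little from the surface, since thawing them to check could do more harm than the weekend did.

Streak onto whatever each was isolated on. Typically that means MRS for lactobacilli (anaerobically) and M17 for lactococci at 30 °C, and YPD for yeasts at 25 to 30 °C. Allow two to three days, or up to a week for slow growers. Plenty of normal-looking colonies in the usual time is a pass, and if the sample passes, leave the rest alone. Counts won't add much unless you have earlier ones for comparison.

If one gives only a few colonies, restock it and check the others of that species. Confirm that it's pure, grow up several colonies together, and freeze the fresh culture in 20% glycerol, keeping the old tube. If nothing grows, put a generous scrape into broth and give it a week, then streak it and confirm its identity. I'd only work through all 90 if failures turn up across several species.

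If these are your only copies, make a duplicate for a separate freezer whenever you next grow each one.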